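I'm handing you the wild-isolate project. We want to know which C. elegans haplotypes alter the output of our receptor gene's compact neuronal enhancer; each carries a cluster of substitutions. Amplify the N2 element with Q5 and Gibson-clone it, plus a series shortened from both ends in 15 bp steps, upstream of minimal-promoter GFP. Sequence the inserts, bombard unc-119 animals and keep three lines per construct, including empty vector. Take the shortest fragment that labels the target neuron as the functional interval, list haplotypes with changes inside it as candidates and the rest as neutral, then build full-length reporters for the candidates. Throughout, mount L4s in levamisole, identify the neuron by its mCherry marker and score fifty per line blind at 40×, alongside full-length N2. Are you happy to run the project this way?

A green neuron tells me that a fragment drives enough GFP to cross a visibility threshold, so I need to consider how well that answers a question about altered enhancer output. Background from the minimal promoter or vector is covered by the empty construct. The mCherry marker settles cell identity and helps exclude gut autofluorescence, while sequencing handles PCR errors. Bombardment gives variable insertion sites and copy numbers, but three lines are reasonable for establishing whether a fragment can label the cell.

My difficulty comes when the shortest working fragment becomes the boundary for variants that matter. Suppose a flank contains an activator site supplying half the normal output. Deleting it could leave all fifty animals visibly labelled, exactly as if that flank did nothing. Removing a repressor site would also preserve labelling. Redundant sites could be individually dispensable, yet matter when a haplotype's clustered substitutions hit several together. Having full-length N2 alongside does not rescue a rule based on whether the neuron lights up.

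Would measuring brightness across the truncations be enough? It would reveal some contributing flanks, but the series contains only N2 sequence. A wild substitution can create a new activator or repressor site in DNA that is entirely dispensable in N2, and no deletion can predict that. Because only candidates receive full-length reporters, any haplotype wrongly called neutral would never be tested, and the project would appear internally consistent.

I would run it with two changes. First, I would build full-length reporters for every distinct haplotype, using the truncations to set priorities and interpret effects, and leaving anything unbuilt labelled as untested. Second, I would measure unsaturated GFP intensity in the marked neuron against full-length N2, accepting differences only when they exceed the spread among independent lines. I am confident that the present filter cannot establish neutrality and risks discarding real regulatory variants, although I cannot say how many of these particular haplotypes it would miss.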